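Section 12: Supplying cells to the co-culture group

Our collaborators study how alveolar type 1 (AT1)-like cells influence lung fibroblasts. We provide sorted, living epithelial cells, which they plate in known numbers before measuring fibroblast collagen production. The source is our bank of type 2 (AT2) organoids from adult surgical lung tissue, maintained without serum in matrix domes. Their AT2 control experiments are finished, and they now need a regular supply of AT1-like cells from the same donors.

Adult AT2 organoids switch on the AT1 marker AGER under LATS inhibition even when Wnt activators and growth factors are still present. We rely on this because the conventional addition of a withdrawal step, although it gives strong markers, can leave small, vacuolated organoids whose cells are hard to release alive.

1. Allow roughly ten days of expansion, so that there is enough tissue to treat.
2. Prepare the normal, complete medium and supplement it with a LATS inhibitor. **Omit nothing, including CHIR99021 and the routine inhibitors.** This is the decision that matters most, as it keeps the organoids growing. TRULI at 10 µM is a provisional dose.
3. Renew this medium every two or three days for one week. Do not discard wells for looking dark and dense or sticking to the plastic, as treatment causes this.
4. Release the cells by breaking up the domes in TrypLE at 37°C, about 1 mL for each well of a six-well plate.
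5. Every four minutes, triturate and examine. Finish when single cells predominate, which may take thirty minutes. Timing copied from routine passaging is likely to leave clumps.
6. Stop digestion with 10 mL of cold wash medium and pellet at 400 × g for five minutes, rewashing to clear any matrix.
7. Sort live AGER-positive singlets, since the culture also contains AT2 cells.
8. Before the first delivery, use that count per dome to tune dose and digestion. Check it against whole organoids stained for AGER and SFTPC, because enzyme can destroy delicate cells or surface epitopes.

Tell recipients that most cells are partway between AT2 and AT1. If they need flat cells, suggest air–liquid interface culture on collagen I or invasin. Surface sorting needs local validation, as does any departure from heregulin-1 medium. Evidence for improved health comes only from morphology, growth and handling.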